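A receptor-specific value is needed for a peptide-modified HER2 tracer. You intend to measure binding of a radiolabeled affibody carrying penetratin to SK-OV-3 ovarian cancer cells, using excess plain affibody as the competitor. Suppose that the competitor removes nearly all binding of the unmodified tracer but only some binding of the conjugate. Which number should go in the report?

A competitor can displace a peptide conjugate even from cells that are supposed to lack the receptor. An anti-EGFR nanobody bearing L-penetratin is partly blocked by peptide-free nanobody on nominally negative HEK293 monolayers, although the unmodified tracer barely binds them. Total minus blocked counts is therefore neither necessarily receptor binding nor a safe minimum, and a clean parent tracer offers no assurance. Whether affibody conjugates share this behavior is not established, so test yours as follows.

1. Plate verified HER2-free cells, preferably an SK-OV-3 knockout, alongside the parental line.
2. Measure conjugate binding to each, with and without plain affibody, under identical conditions.
3. Work out each line's drop. A knockout drop larger than replicate scatter shows that some displaceable binding does not involve HER2.
4. If you find one, first try parental drop minus knockout drop. This correction is unvalidated and presumes equal displaceable background, so list it as an estimate with the uncorrected figure.

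While the control is pending, enter the result as "blockable binding."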